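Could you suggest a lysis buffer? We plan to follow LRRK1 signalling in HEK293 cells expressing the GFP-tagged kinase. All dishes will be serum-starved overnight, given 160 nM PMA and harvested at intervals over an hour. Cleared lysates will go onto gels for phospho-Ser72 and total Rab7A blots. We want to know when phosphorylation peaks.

Stimulation by serum might blur the starting point, but your overnight starvation takes care of that.

Whenever extracts are used to report on an enzyme, I ask whether it must still work after the cells are opened, since a detergent can deliver plenty of protein in poor condition. LRRK1 immunoprecipitated from 1% Triton X-100 behaves that way, and bead assays underestimate it compared with 0.3% CHAPS or 1% digitonin.

Your lysates, however, go straight onto gels. The phosphate you measure is attached in living cells, before any detergent arrives.

Use ordinary 1% Triton buffer with fresh phosphatase and protease inhibitors. It suits this readout and extracts about twice as much Rab7A as the milder detergents. Lyse on ice, clarify for 10 minutes at 4 °C, and plot phosphorylated over total Rab7A against time.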